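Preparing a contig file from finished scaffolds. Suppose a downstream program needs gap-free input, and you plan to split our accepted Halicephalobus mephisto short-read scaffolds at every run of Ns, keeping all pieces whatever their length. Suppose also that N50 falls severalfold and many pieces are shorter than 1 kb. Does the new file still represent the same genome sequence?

1. Treat it as the same sequence in smaller pieces. Fragmentation is a warning in this species when the assembler itself produces a shattered draft, which can be about 50% too long and still incomplete. Here nothing is reassembled and nothing is thrown away, so no called base can be gained or lost.
2. Split the scaffolds with the tool's minimum-length option turned off. The short pieces belong to the accepted assembly just as the long ones do.
3. Name each piece after its parent scaffold and record its coordinates in an AGP file. This lets you transfer results back later.
4. Count the bases other than N in both files, as for any format conversion. The counts should be identical, and total length should fall by exactly the number of Ns removed.
5. Report scaffold N50 and contig N50 separately. The lower value simply reflects the joins you cut, and gives no reason to remap reads or rerun the assembler.
6. Pass the complete contig file to the downstream program and continue the analysis.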